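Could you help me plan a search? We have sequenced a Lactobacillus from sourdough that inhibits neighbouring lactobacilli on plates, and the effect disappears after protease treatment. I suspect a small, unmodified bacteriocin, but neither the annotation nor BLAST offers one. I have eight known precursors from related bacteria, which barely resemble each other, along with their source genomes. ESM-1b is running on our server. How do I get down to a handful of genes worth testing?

Your most important choice is how to compare the embeddings. Use Manhattan distance on the raw vectors. Among tens of thousands of open reading frames (ORFs), the customary cosine similarity can bury a true relative for all eight queries at once. It ignores vector length, which may carry useful information, although that explanation is untested.

1. Translate all six frames and keep ORFs of 30–150 residues, since gene callers overlook small genes.
2. Embed these and your full-length precursors with ESM-1b, averaging over residues. Do not scale the vectors to unit length, because Euclidean distance would then simply reproduce the cosine ranking.
3. For every query q and ORF x, calculate d = Σ|qᵢ − xᵢ| and sort from smallest to largest. Raw Euclidean distance should serve about equally well.
4. Before interpreting anything, search the complete source genomes. Excluding self-matches, your known precursors should retrieve one another within the top five. A few hundred decoys would make this test too easy. The supporting evidence is limited to microcins and other labs report mixed results, so let this control settle the metric for your family.
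5. Plot each query's 50 smallest distances in the sourdough isolate. Favour ORFs that come first or second for several queries, with a gap behind them.
6. Read those sequences. Microcins typically have a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. Adjust those expectations to your own precursors. Look nearby for a peptidase-containing ABC exporter and its accessory membrane fusion protein.

Expect some false leads, and confirm activity at the bench. If nothing convincing appears, search separately for the exporter, whose presence would suggest a missed peptide. Write "not detected" only if this exact pipeline passed step 4.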